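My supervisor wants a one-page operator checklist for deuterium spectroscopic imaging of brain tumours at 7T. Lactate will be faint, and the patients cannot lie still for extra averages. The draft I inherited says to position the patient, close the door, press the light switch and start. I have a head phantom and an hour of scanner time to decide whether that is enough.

Pressing the switch may leave the lamp drivers powered and noisy at 46 MHz. I will write, "Warn the patient, then turn off the lighting breaker, even if the room is dark." First, facilities must identify it, possibly in the technical room, and confirm that safety systems and patient monitoring remain available.

My hour goes on repeated phantom noise scans, judging both switch positions against breaker off. Comparing them only with each other would hide whatever they share. The gain is uncertain, so if switched off is consistently as quiet, the original line can stay.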